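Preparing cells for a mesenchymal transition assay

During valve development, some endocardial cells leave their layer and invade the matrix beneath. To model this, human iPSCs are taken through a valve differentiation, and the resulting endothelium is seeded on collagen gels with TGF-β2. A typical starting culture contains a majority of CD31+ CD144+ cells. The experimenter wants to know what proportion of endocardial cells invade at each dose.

The customary preparation uses every CD31+ CD144+ cell, but that pool includes vascular endothelium, so the invasion score blends two subtypes.

Separate them alive before seeding. Stain for viability, CD144, LEPR and CLDN5, gate live CD144+ singlets, and set the LEPR and CLDN5 boundaries with fluorescence-minus-one controls. Collect LEPR+ CLDN5− cells as the endocardial fraction, and seed CLDN5+ cells separately as a vascular comparator. Do not select on NPR3, which marks chamber endocardium and would discard the valve cells.

The antibodies must recognise extracellular epitopes. Many CLDN5 antibodies bind the cytoplasmic tail and leave all intact cells unstained, so test yours on unfixed vascular endothelium.

By qPCR, both fractions should express CDH5. The endocardial fraction should have more LEPR and ADGRG6, and less CLDN5 and PDGFB. Experience with this sort is limited, so pilot it on your own line. Call the product endocardial-enriched, because it remains fetal-like and the gate does not distinguish valve from chamber cells.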